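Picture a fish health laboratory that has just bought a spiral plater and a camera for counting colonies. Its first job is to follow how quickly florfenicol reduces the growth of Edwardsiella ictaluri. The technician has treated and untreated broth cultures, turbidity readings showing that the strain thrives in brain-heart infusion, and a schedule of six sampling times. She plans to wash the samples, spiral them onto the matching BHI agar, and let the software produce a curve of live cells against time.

A plate count works only if a cell lying by itself can grow into a colony. E. ictaluri on ordinary BHI agar can break that rule, giving patches where cells are crowded and little or nothing where they are sparse. The likely reason is peroxide, formed during autoclaving or exposure to light, which a crowd can detoxify and a lone cell cannot.

Now think about your instrument. It lays cells thickly near the centre and thinly toward the rim. The sparse turns that you depend on for counting are exactly where growth may fail, and you could credit the antibiotic with losses that happened on the agar.

So put catalase in every counting plate. Autoclave the agar and let it cool to 45–50 °C, since heat destroys the enzyme. Dissolve bovine liver catalase freshly, filter-sterilize it, and add it to 100 U/mL. Divide 100,000 by the units per milligram on the bottle, and you have the milligrams per litre. Swirl gently, pour straight away, and refrigerate the plates in darkness.

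Run at least three cultures per treatment on one batch. Incubate at 30 °C, look the next morning and at 48 hours, and read once the counts have settled. Divide the separate colonies in a sector by the millilitres deposited there, then multiply by any prior dilution factor. If you ever add a selective agent, keep the catalase and judge recovery against nonselective catalase agar.

I should tell you that this remedy rests on experience with one strain. The mechanism is untested, the dose has not been optimized, and the size of the undercount is unknown. Before the time course, therefore, plate a tenfold series with and without the enzyme. You want distinct colonies whose numbers track the dilution. If both agars give that, with equal counts, your strain can do without the supplement.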